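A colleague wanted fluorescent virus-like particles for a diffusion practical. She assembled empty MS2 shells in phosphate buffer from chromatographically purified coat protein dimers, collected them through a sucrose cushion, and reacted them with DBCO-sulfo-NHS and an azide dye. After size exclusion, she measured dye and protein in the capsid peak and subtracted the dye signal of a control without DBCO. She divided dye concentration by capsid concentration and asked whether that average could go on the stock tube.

Yes, her calculation is appropriate. A bulk average becomes misleading when another kind of particle shares the tube and takes a disproportionate amount of the label. That can happen with enveloped Gag particles harvested from culture medium, because extracellular vesicles pass through the cushion with them and may hold most of the dye.

Her shells, however, were assembled from purified protein in buffer. They have no envelope, and the assembly mixture supplies no vesicles. There is therefore no reason to prepare a mock culture or subtract a vesicle contribution. Size exclusion deals with free dye and unassembled protein, while the control accounts for dye that sticks without clicking.

The review only needs to cover the usual arithmetic. Capsid molarity is coat protein monomer molarity divided by 180, and dyes per capsid is corrected dye molarity divided by that result. If she measured protein at 280 nm, she should allow for the dye's absorbance there. She can then write the value on the tube as a mean and use the stock.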